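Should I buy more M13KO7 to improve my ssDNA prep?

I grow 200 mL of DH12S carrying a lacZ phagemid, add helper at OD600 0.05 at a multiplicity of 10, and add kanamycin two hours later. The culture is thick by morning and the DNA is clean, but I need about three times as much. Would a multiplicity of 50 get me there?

Let the full 200 mL reach OD600 0.6 before infecting. In this system, yield follows the number of cells infected initially, however thick the culture becomes, so waiting should give several times more. Extra helper cannot help when nearly every cell is already infected. Use a multiplicity of 3–5, about 3–5 × 10¹¹ pfu, and avoid diluting afterward, which can erase the yield. Reports from other labs are mixed, so confirm this by infecting at both densities at one multiplicity and comparing proteinase K-digested particles on a gel.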